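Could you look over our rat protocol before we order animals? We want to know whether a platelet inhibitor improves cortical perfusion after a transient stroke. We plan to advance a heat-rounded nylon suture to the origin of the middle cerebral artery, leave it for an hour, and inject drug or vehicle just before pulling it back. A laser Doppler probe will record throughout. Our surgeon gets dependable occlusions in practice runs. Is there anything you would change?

I would coat the suture with collagen. Plain nylon is mainly a mechanical plug, so vehicle animals may regain most of their flow on withdrawal, leaving a good inhibitor little to improve. Collagen activates platelets and is meant to add thrombosis that persists.

Round, mark and disinfect the sutures first. Dip their ends repeatedly in 1 mg/ml fibrillar collagen, the type sold for aggregometry, and air-dry them. The mouse target is about 5 µg each, calculated as a batch's dry weight gain divided by the number of sutures. Recheck the diameter, keep them dry, and avoid heparin.

In mice, expect recovery to drop from over four-fifths of baseline to roughly a third. That estimate is preliminary, and the load may not transfer to rats, so pilot coated and plain sutures of equal diameter with vehicle alone. Require flow below 20% of baseline during occlusion, and record for an hour after withdrawal. Start the drug experiment once coated controls show a lasting deficit, reducing the load if mortality is excessive. Never exclude a rat for poor reflow alone.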